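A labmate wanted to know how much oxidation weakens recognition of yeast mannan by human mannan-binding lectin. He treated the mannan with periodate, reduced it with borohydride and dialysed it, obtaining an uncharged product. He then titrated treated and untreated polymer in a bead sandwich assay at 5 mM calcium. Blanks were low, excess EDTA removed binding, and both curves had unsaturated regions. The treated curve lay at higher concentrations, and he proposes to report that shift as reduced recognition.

His reading is sound, and he can go ahead. A single calcium level becomes a concern when a carboxylated mannan, such as the product of TEMPO oxidation, is compared with its neutral parent. There, 5 mM calcium can exaggerate the loss of binding to this lectin even though calcium greatly exceeds the carboxylates, and 30 mM or more can recover part of it.

Here the product is uncharged. Periodate opens sugar rings to give aldehydes, and borohydride reduces those to alcohols. Both polymers are therefore neutral, with no added carboxylates to associate with calcium or to be screened. The word "oxidation" alone is no reason to add a calcium series.

He should pick a blank-corrected signal in the unsaturated part of both curves and divide the treated concentration giving that signal by the untreated concentration. He can report this ratio with its replicate variation and the buffer composition. It describes reduced recognition in a sandwich assay, which combines capture and detection, so he should not label it an affinity per residue.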